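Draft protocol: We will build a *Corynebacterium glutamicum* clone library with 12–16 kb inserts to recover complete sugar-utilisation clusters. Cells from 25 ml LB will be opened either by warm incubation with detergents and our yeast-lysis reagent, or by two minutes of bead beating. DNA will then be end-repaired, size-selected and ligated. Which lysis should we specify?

Comments: The quicker option pounds the very material you need in large pieces. Mechanical disruption cannot tell wall from contents, and sorting afterwards recovers only what survived. Fragments of 2–8 kb would leave you almost no inserts.

Choose the incubation, specifying Zymolyase, since detergents alone fail. This bacterium lacks yeast glucan, but the preparation also supplies protease, which may explain why the combination can release about 20 kb DNA.

1. Resuspend the pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80.
2. Add 30 units of Zymolyase 100T.
3. Incubate at 50°C for 30 minutes, then 37°C for 3 hours.
4. Extract by inversion with phenol:chloroform:isoamyl alcohol, and precipitate with isopropanol.
5. Confirm the fragment size on a gel before end repair.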